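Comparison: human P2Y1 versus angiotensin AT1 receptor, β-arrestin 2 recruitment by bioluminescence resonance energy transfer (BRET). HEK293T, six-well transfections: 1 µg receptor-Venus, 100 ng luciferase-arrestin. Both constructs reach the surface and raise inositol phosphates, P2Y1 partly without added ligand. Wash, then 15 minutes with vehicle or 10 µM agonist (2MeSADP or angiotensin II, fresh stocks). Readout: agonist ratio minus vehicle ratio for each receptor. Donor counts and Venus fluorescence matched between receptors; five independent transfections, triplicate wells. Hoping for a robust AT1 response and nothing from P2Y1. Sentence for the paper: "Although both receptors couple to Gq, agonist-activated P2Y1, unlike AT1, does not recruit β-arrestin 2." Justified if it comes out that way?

Matched donor counts and Venus fluorescence make a simple expression artefact unlikely, and both receptors reach the surface and signal, so neither construct is dead. Fresh agonist at 10 µM should be saturating. AT1 will show that the arrestin sensor works, though it can't guarantee that Venus is equally well placed on the P2Y1 tail.

But you're subtracting each receptor's own vehicle ratio, so what is happening in those vehicle wells? AT1 should be mostly idle. P2Y1 is already raising inositol phosphates without added ligand. That could be constitutive activity, or it could be the cells supplying the agonist, since HEK293T cells release ATP that is converted to ADP outside them. Does the wash fix that? I wouldn't count on it. Changing the medium itself provokes nucleotide release, there are then 15 minutes for ADP to accumulate, and washing wouldn't stop constitutive activity anyway.

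So P2Y1 could have arrestin bound before you add anything. Would 2MeSADP still push the ratio higher? It might, as the basal signalling is only partial. But you've transfected ten times more receptor DNA than arrestin DNA, and the ratio reflects how much of the tagged arrestin is engaged. A modest fraction of active receptors could occupy much of that pool. Then both vehicle and agonist wells would read high, and subtraction would give the same zero as a receptor that never recruits. Five transfections would just reproduce the ambiguity, and raw ratios alone wouldn't settle it, because membrane crowding also contributes BRET.

That means a flat result wouldn't justify your sentence. I'd run the comparison with apyrase pretreatment to lower the P2Y1 baseline, washing it out before stimulation because it can also degrade 2MeSADP. I'd also include wells with a P2Y1 antagonist such as MRS2500, checking that it suppresses basal inositol phosphates. If the baseline BRET falls or an agonist response appears, P2Y1 does recruit. If signalling is quietened and BRET stays flat throughout, write that P2Y1 showed no detectable β-arrestin 2 recruitment in this assay.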